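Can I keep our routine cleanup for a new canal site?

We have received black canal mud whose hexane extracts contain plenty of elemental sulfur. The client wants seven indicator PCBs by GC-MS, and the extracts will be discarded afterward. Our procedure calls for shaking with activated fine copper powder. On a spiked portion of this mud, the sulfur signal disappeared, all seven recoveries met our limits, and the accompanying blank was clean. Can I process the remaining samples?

Yes, carry on. Fine powder becomes a concern when you need pesticides such as heptachlor, malathion, ethion or diazinon, which it can degrade. Even then, you need not abandon copper. Acid-activated, well-rinsed granules of 10–40 mesh should preserve nearly nine tenths of those compounds in solvent during overnight refrigeration, although real extracts need their own check. Your list contains only PCBs, which tolerate routine copper treatment, and your spike confirms that for this mud. Keep the powder, and include your normal blank and matrix spike with each batch.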